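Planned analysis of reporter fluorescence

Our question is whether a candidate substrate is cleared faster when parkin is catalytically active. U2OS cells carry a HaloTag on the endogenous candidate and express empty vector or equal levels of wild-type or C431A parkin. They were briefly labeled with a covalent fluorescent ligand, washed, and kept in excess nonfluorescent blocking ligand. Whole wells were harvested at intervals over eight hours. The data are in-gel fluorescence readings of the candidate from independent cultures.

A hasty report based on final band brightness would confuse a smaller starting pool with faster clearance. We will therefore normalize each series to its own first time point and then make the ordinary comparison between wild type and mutant.

That comparison becomes unreliable when the readout is total target abundance. Changing parkin's catalytic cysteine can relieve transcriptional repression too, so increased synthesis can pass for reduced degradation. Sending intact parkin out of the nucleus addresses that problem. Our fluorescence, however, comes only from molecules labeled before the chase. Anything made afterward is invisible, so repression of the candidate's gene cannot explain the fading, and no export construct is needed.

For each culture, we will fit ln(F/F0) = −kt, where F is fluorescence at time t and F0 is its initial value. After checking the fit, we will calculate half-life as ln(2)/k. Loading equal fractions of each well avoids dilution by growth. We will compare k among constructs, treating independent cultures as replicates. A higher rate with wild type than with both controls will support clearance that depends on catalytically active parkin, although it will not establish direct ubiquitination.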